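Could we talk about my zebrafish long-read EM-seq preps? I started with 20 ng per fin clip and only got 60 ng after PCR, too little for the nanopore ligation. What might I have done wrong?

Possibly nothing, since the standard EM-seq protocol is designed for short fragments. My best bet is that too few long strands survived conversion, though yield alone can't prove it. I'd consider these in order:

- Denaturation may be breaking strands, particularly with hot NaOH, but even with the standard 20% formamide at 85 °C. More formamide lets you use less heat. Elute the oxidised DNA in 6.6 µl, add 13.4 µl of formamide (about 67%), heat at 80 °C for 10 minutes and chill immediately. Go straight into the standard 100 µl deamination, which tolerates the extra formamide.
- The PCR may not suit long converted DNA. Use a long-range polymerase that tolerates uracil, allow about a minute per kilobase, and test 12, 15 and 18 cycles.
- The fin DNA may already be damaged, especially after HotSHOT or boiling. Use proteinase K and a gentle purification, aiming for fragments above 20 kb before shearing.
- Beads may be retaining long DNA. Avoid overdrying, and elute for 10 minutes at 37 °C.

Run 20 ng of good commercial genomic DNA beside a fin sample, saving aliquots after ligation, denaturation and deamination for cleanup and long PCR. If only the fin fails, fix the extraction. Failure from the outset suggests ligation or PCR, a drop after denaturation suggests breakage, and a drop only after deamination suggests uracil intolerance or cleanup loss.

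Your existing libraries may be usable after three or four more cycles, or barcoded and pooled, though duplicates could be high. If new preps stay thin, shear to 3 to 5 kb.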